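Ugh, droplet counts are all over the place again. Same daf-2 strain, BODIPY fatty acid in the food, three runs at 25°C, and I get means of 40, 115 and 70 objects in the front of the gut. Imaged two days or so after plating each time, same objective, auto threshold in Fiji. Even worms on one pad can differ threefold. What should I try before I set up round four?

I'd suspect the auto threshold first, and you can test that on the images you already have. It picks a new cutoff for every image, so a few bright objects can make dim droplets vanish, while crowded droplets merge into one object. Either could give threefold differences on one pad.

Take five high-count and five low-count worms, hide their names, and count a small matched region by hand. If the hand counts agree, the analysis is at fault. Use the same background subtraction throughout, a fixed threshold for images taken at the same settings, and a watershed. Don't discard the brightest objects as gut granules, because in newly formed daf-2 dauers fed C1-BODIPY-C12 they're mostly droplets. Define the region anatomically, such as the first two intestinal rings, at a consistent depth. I'd also report droplet area or volume fraction, which is much less sensitive to merging than counts are.

If the worms really differ, stage is the next suspect. Around two days at 25°C, daf-2 animals can be a mix of late L2d, moulting animals and dauers, and droplet size changes during entry, so a few hours matter. Look for radial constriction and alae. For round four, use a two-hour egg lay, log the temperature beside the plates, and image at a fixed time, near 72 hours if you want established dauers. Survival in 1% SDS for 30 minutes on a sister plate will tell you whether they've got there. What the dye labels in older dauers is less certain, so check those against a fixed stain.

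If matched animals still differ mainly in brightness, look at labelling. Pour one batch of plates, cover the whole lawn evenly with dye from a fresh aliquot, keep them dark, and plate the same number of eggs on each. Hold laser power and exposure constant, and image within about 20 minutes of mounting.

I'd hold off on round four until you've done the recount, since it may rescue the first three. If the scatter survives all this, fix the worms and stain with BODIPY 493/503, which takes feeding out of it.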